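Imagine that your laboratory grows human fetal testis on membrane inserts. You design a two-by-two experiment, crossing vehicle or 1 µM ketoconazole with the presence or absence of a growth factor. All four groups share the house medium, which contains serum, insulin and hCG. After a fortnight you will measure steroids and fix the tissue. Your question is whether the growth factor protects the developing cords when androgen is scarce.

Now, which of these groups is actually short of androgen? Possibly none. You might think an ingredient shared by every well cancels out, but that fails when it changes the treatment's effect. Ketoconazole only partly blocks synthesis, and hCG may push enough precursor through to make up the loss. That concern follows the Leydig cell whether it sits on a membrane or hangs in a drop.

So run all four groups without hCG, and add a fifth with 1 IU/mL to show that the tissue responds. Will your controls go silent? They should not, because even second-trimester tissue keeps making testosterone unaided. Inserts use more medium than drops, though, so confirm that your assay copes with the dilution.

Collect all medium every 48 hours and pool each well's collections across 14 days. Divide treated testosterone by the matching vehicle mean from that fetus, subtract from one, and multiply by 100. Establish this suppression before discussing protection.

The evidence for masking is slim and varies by laboratory, so test ketoconazole with and without hCG on your own inserts.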